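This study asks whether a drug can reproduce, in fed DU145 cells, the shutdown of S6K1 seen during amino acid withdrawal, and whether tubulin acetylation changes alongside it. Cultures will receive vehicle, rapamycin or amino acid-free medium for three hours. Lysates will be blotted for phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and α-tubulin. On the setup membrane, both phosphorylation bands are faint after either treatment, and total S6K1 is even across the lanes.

We considered whether the drug and starvation could silence S6K1 while leaving it in opposite phosphorylation states. That happens with PF-4708671, which blocks the enzyme directly but increases phospho-Thr389, and may thereby remove the form that supports tubulin acetylation. Our compound is rapamycin, which acts upstream on mTORC1, and Thr389 phosphorylation falls in both arms. The concern does not apply, so we will use the standard analysis.

Bands will be quantified within the linear range after background subtraction. Each modified protein will be divided by its corresponding total, and each ratio by the vehicle ratio from the same experiment. Reduced phospho-Thr389 together with reduced phospho-S6 will be read as S6K1 shutdown.

Independent cultures will serve as replicates. We will analyze log ratios with experiment as a blocking factor, compare each treatment with vehicle using Dunnett's test, and report fold changes with 95% confidence intervals. The acetylation test will be two-sided. Any change will be reported as an effect of the treatment, since mTORC1 has substrates besides S6K1.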